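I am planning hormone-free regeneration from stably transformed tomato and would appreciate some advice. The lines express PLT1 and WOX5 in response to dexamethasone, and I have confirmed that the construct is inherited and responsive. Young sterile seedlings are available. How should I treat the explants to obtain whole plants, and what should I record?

The usual first move is to pour medium containing 10 µM dexamethasone. Within a month it looks successful, but the globular structures covering the tissue fail to advance. Supply the inducer from a bead to get a smaller crop that can finish developing.

1. Gel 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride.
2. Equilibrate for more than an hour in liquid Murashige and Skoog medium (vitamins, 20 g/l sucrose, 0.5 g/l MES, pH 5.8).
3. Repeat with 10 µM dexamethasone added. Two hours is a reasonable guess.
4. Arrange young cotyledons or first true leaves on medium free of hormones and dexamethasone. Try one bead on each adaxial surface.
5. Watch for embryos around week four, detach them when cotyledonary, and culture them without inducer. Shoots take about eleven weeks overall.

Refresh the beads if nothing happens. If crowded globules stall, try removing beads sooner or loading less dexamethasone.

Record cotyledonary embryos and rooted plants per explant. Support for beads is only qualitative, so include solvent-only beads and a dexamethasone plate as checks.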